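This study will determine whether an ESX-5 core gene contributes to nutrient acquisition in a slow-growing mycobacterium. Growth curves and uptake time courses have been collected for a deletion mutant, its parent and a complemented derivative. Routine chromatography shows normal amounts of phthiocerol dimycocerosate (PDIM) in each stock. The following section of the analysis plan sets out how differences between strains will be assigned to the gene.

Such data come from cells that survived losing a normally essential system, which favours clones with permeable outer membranes. These clones can still make PDIM, so lipid results will not qualify the stocks. We will first test all three strains together against ampicillin plus clavulanic acid, comparing inhibition areas in at least triplicate. Hypersensitivity shared by the mutant and complemented strain, despite restored PE_PGRS secretion, will indicate a probable secondary defect. In that event we will assign only complementation-reversible phenotypes to the gene, and confine our conclusions to that permeable background.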